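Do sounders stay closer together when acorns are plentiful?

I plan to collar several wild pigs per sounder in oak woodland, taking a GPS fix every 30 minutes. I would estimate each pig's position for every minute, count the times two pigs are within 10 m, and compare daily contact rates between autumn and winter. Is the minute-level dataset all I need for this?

Each pig's path is estimated separately from noisy fixes, and contacts are then read off those paths. In at least one wild pig population on your schedule, this finds more contacting pairs but lowers direct rates between some group-mates, so keep your raw rates too.

Score a half-hour as 1 if any predicted minute shows contact, and compare with the raw score pair by pair. Where rates drop, rescore both versions with identical fixes, timestamps, threshold, time tolerance and daily denominator. For pairs that still lose contacts, present the autumn and winter comparison using both rates.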